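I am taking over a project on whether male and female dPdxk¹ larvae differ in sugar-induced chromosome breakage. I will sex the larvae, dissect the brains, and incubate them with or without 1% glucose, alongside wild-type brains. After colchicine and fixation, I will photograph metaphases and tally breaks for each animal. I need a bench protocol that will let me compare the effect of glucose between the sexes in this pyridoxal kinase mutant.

Before comparing sexes, I need to know how well each group is arrested. Without added glucose, colchicine removes spindles in both genotypes. With it, about two fifths of the mutant's mitotic cells keep them, and some go on into anaphase. The mechanism is unknown, but I can measure the effect.

Each combination of sex, genotype and sugar gets 2 mL of 0.7% NaCl containing 10% fetal bovine serum. The brains stay there for four hours at 25°C, with colchicine added to 10 µM at two and a half hours. After fixing, I look for anaphases. Parallel brains from every group get a tubulin immunostain, so that I can count the fraction of mitotic cells with spindles.

If I find spindles, I add tyrosine at 1.7 mM, or 0.31 mg/mL, for the entire incubation. Every group gets it, including the wild type, to keep handling matched. I should expect the resistant fraction to fall to around one fifth, so leftover spindles will not mean that I prepared it badly. Glycine is no substitute, as it does not help, and I will not count on extra colchicine.

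I also keep a set without tyrosine and score breaks in both. Tyrosine does not detectably alter breakage in glucose-treated mutants, but the evidence is thin enough to allow a modest shift, which could matter when I am looking for a sex difference. Its known benefit is fuller spindle loss, and I will not claim that it improves accuracy. Nor will I discard counts made without it just because spindles survived.

Pyridoxal phosphate is tempting, since 1 mM also halves resistance. However, it strongly suppresses the glucose-induced breaks that I am comparing, so it goes in the rescue control alone.

I will run the tubulin check first. No spindles means no change, and surviving spindles mean tyrosine for everyone, with breakage confirmed against brains without it.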